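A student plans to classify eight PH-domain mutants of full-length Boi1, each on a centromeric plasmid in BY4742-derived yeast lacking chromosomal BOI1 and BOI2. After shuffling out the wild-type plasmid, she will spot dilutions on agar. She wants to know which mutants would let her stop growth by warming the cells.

Most people would first compare 26°C with 37°C.

Question 1: What could that comparison miss?
Answer: It would miss mutants like boi1-1, boi1-2 and boi1-3. In this system, they grow at both temperatures but fail at 35°C.

Question 2: Which plates should she prepare?
Answer: She should spot all eight beside wild type at 26, 30, 35 and 37°C and read them two days later.

Question 3: Suppose one fails only at 35°C. Is it usable?
Answer: Yes, it is temperature sensitive. She should maintain it at 26°C and use 35°C to stop its growth.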